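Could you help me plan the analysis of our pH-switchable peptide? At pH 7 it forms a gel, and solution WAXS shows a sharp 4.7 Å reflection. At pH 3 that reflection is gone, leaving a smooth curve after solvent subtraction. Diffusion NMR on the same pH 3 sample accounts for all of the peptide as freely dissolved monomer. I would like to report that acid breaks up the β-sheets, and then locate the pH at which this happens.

A WAXS reflection depends on how the whole lattice is packed, so β-sheet fibrils can lack the 4.7 Å peak, sometimes showing a possible stacking peak near 6 Å instead. That explanation requires assembled peptide. Your acidic sample is entirely monomeric, so there are no sheets to repack, and your reading is right.

Report that the sheets dissociate at pH 3. Then prepare a pH series at fixed concentration and age, subtract the solvent, integrate the 4.7 Å peak, and plot its area against pH to locate the transition.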